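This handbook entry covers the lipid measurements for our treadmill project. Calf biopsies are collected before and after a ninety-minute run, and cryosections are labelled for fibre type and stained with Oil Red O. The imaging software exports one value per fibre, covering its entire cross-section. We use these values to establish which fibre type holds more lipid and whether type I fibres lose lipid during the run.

These values arise from counting stained pixels across each complete fibre. Oil Red O misleads when edge and centre are compared, because it shifts signal outwards. No such comparison occurs here, so proceed normally.

1. Apply uniform thresholds, so that biopsies remain comparable.
2. Calculate 100 × stained area / fibre area, which adjusts for fibre size.
3. Average by fibre type within each biopsy, because runners are the independent units.
4. Compare types and time points with paired tests, reporting the values as stained area, since absolute amounts depend on the dye.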